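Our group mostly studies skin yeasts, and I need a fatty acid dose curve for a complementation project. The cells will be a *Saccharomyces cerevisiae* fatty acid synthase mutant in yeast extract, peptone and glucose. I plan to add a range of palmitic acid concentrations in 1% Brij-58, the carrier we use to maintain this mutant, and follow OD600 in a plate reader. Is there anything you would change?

Hold Brij-58 at 1% across the whole series, including wells with no palmitic acid. That leaves fatty acid concentration as the only variable and shows how much growth comes from lipid carried over with the cells.

The carrier becomes a concern with lipid-starved *Malassezia* in minimal medium, which can fail to grow on a usable fatty acid supplied in Brij. An assay of that kind should start with 1% Tergitol NP-40. Your cells are a *Saccharomyces* synthase mutant in rich medium, where Brij already gives strong growth that depends on the added fatty acid.

Warm the palmitic acid stock before diluting it, wash the inoculum, and start all wells at the same density. Include your maintenance medium as a positive control and read at your normal growth temperature. Subtract a cell-free blank at each dose. Because palmitic acid can form particles that blanks correct imperfectly, check the highest doses by microscopy.

Keep Brij-58, and plot growth above the zero-dose control against palmitic acid concentration.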